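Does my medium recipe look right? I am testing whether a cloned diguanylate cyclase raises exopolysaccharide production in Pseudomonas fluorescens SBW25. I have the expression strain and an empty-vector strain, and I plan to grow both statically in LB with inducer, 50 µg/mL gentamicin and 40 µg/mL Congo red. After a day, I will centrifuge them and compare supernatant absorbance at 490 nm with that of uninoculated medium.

Best answer: Take the gentamicin out of that recipe, including the uninoculated tube. It can precipitate Congo red, and your reading cannot tell precipitated dye from dye held by polysaccharide. Matching the blank will not reliably rescue the comparison, because less soluble dye remains and cells may change how much drops out.

Select during the overnights only, then pellet, resuspend in plain LB, and inoculate LB containing just dye and inducer. The loss has not been quantified, but you can look for it by incubating and spinning cell-free dye medium with and without the antibiotic, then comparing absorbances.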